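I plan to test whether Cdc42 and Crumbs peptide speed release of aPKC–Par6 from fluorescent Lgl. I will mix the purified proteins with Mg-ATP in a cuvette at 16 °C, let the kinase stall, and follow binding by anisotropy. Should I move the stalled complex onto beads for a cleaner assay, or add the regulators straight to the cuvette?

Add-back assays can mislead when preparation has removed a loosely bound ingredient. With this complex, bead isolation probably loses ADP. ATP alone then drives rapid release, bypassing the step that the regulators seem to accelerate, so bead assays need Mg-ADP preloading, low temperature and modest ATP.

That loss requires a separation, and your cuvette involves none. The kinase makes its ADP in place and is never washed into nucleotide-free buffer. Any ADP that leaves does so as part of the reaction you want to measure.

Stay with the cuvette, with no loading step. Record the baseline, add the regulators, and compare the change in anisotropy with a matched buffer addition.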